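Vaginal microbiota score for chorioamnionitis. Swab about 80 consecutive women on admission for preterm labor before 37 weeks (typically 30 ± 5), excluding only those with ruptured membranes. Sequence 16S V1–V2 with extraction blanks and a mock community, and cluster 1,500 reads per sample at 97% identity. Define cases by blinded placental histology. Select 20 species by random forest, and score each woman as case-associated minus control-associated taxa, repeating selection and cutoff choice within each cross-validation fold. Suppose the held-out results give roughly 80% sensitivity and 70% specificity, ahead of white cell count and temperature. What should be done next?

Choosing 20 species from a large table with only 80 women invites overfitting, because some taxa will separate the groups by chance. That would undermine the result if the women used for testing had helped to choose the species or the cutoff. Here both choices are repeated within each fold, so the held-out figures are a fair estimate of how the procedure performs in similar patients. Consecutive enrolment and blinded histology support that reading, and the blanks and mock community provide checks on contamination and taxonomic error.

The remaining limit is precision. If roughly 30 women are cases, the 95% intervals would be roughly 65–90% for sensitivity and 55–80% for specificity. That is good evidence of a useful signal, although the size of the advantage over white cell count and temperature is less certain. An advantage is plausible, since histological chorioamnionitis often occurs without maternal fever.

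The next step is to fix the score and validate it prospectively in an independent cohort. Run the selection once on all 80 women, then freeze the species list, detection rules, cutoff and sequencing pipeline. Enrol consecutive women under the same criteria, preferably at several hospitals, and keep the pathologists blind to the score. About 100 cases, meaning roughly 250–300 women at the assumed prevalence, would estimate sensitivity to within about eight percentage points. Record gestational age, antibiotics and the interval from swab to delivery, and test in a prespecified analysis how much the score adds to gestational age, white cell count, temperature and C-reactive protein. Report predictive values as well as sensitivity and specificity.

If performance holds, convert the panel to a rapid assay, such as multiplex qPCR, that can return a result during the admission. Until then, the score is a promising candidate that merits validation before it guides treatment.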